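Iodine coupling is meant to join a thiourea to an amine, making a guanidine. It proceeds through a reactive intermediate and needs a base. With secondary amines as partners, the base tetramethylpiperidine captures some of that intermediate itself. Choosing a base that cannot form a stable adduct improves the yield.

Fluorescent labeling of DNA breaks is meant to mark each broken end. Natural nucleotides in the recipe are probably added faster than dyed ones, leaving some ends invisible, so the dye is kept in excess. In both procedures, a supporting ingredient claims something that the intended reactant needs.

**Exercise**

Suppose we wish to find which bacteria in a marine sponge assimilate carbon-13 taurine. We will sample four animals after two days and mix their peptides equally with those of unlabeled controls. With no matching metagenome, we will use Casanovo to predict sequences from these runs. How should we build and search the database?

**Solution**

Many candidates will seek assignments that can each be awarded once. Whenever that happens, admitting more contenders can reduce the number of correct winners.

The spectra correspond to the intermediate or the DNA ends. The interfering ingredient is the set of wrong same-mass predictions, which were fitted to those spectra and can outscore true peptides. We should suspect that a permissive database would credit taurine uptake to the wrong bacteria or none.

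Supplying an excess, as with the dye, is useless here because duplicate sequences score no higher. Follow the chemist and exclude the rival beforehand, since later cleanup cannot recover displaced identifications. Begin with predictions above 0.99, searched intact at a 1% false discovery rate. This can gain more correct labeled peptides than it loses, but a diverse sponge community needs its own tuning. Search separately at several cutoffs, and keep whichever gives the most labeled peptides found in two or more samples and matching plausible organisms.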